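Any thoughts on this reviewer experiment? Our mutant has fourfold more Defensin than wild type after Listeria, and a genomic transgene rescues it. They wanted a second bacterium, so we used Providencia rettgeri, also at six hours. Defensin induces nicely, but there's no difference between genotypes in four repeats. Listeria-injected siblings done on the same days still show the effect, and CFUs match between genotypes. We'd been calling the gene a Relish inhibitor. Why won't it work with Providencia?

My best bet is that Defensin is hiding the phenotype. It can depend on Imd alone after Listeria but on both Imd and Toll after P. rettgeri, and that shared input can mask the loss of an inhibitor, such as Pickle, that represses only transcription driven by Relish alone. With your rescue, matched CFUs and same-day positive controls, I'd trust both results.

Start by running Attacin D, which tends to depend on Imd alone in both infections, on your existing cDNA. If it's raised in both, that fits a selective Relish inhibitor. Add Diptericin, Drosomycin and BomS1, but unchanged Diptericin says little, since it can miss excess Imd activity six hours into a strong infection. These patterns vary between labs, so check Defensin and Attacin D in Relish and spätzle mutants with both bacteria, with a pirk mutant as a positive control.

If Attacin D is also unchanged with Providencia, consider these:

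- Providencia may saturate Imd, hiding the loss of an inhibitor. Try tenfold and hundredfold lower doses, or titrated heat-killed bacteria, at 3, 6 and 24 hours.
- The gene could affect sensing of cytosolic Listeria through PGRP-LE, which would still fit a role upstream of Relish. In that case, the difference should disappear with hly mutant Listeria, which cannot escape the phagosome, or in a PGRP-LE mutant background.
- Less likely, it acts on Toll, and Drosomycin and Bomanins should then be elevated. Confirm with Micrococcus luteus, and test whether removing spätzle abolishes the difference.

A Relish double mutant helps too, but read it cautiously, because Defensin may fall too low to compare.

Show the reviewer the Providencia result alongside Attacin D, and describe the gene as limiting Defensin induction after Listeria until you've placed it in a pathway.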